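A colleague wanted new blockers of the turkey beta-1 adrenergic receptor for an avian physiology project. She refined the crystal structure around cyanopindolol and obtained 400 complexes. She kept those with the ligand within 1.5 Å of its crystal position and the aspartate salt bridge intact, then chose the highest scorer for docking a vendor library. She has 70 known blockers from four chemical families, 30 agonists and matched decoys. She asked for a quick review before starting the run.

The pose filter should go, because it may have removed her best model. The library will be docked into an empty pocket, and how faithfully cyanopindolol sat there does not reliably predict how that pocket ranks other molecules. A pocket shaped around a flipped ligand may suit another family well, while a near-native one can screen worse than the crystal. She should test a varied set instead.

1. Return to all 400 complexes. Add normalized docking and protein-quality scores with equal weights and keep about 25, regardless of RMSD or contacts.

2. Give each complex and the crystal an interaction fingerprint. For every pocket residue, record bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond contacts, separating charge signs and donors from acceptors.

3. Cluster hierarchically on Jaccard distance, 1 − (shared interactions / interactions in either complex). Cut at 0.6 and adjust to get a handful of clusters.

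4. Take the best scorer from every cluster, even if it is alone, flipped or missing the salt bridge. This step matters most. If time allows, include all members of small clusters.

5. Dock the blockers, agonists and decoys into these models and the crystal, keeping the best of three runs. Reserve some blockers beforehand.

6. Score blockers against decoys, then against agonists. Find the area A under true-positive rate plotted against the square root of false-positive rate, and report 100 × (A − 1/3)/(2/3). Zero is random.

7. For each family, divide the fraction recovered by the fraction of the library selected at 1%, 5% and 10%. Refinement favors cyanopindolol's relatives, so check whether they explain any gain.

She should choose a model covering the chemistry she wants, confirm it on the reserved blockers, and keep the crystal if it wins. The evidence for this approach is narrow. It supports testing odd poses without showing that they are usually better or physically real.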